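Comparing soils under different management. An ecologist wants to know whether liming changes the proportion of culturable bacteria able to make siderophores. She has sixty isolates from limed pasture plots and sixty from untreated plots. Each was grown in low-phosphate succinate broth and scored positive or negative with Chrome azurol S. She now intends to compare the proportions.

These proportions may reflect substrate preference, because capable producers can score negative on succinate, just as others can on glucose. Before comparing soils, grow each isolate without added iron on both substrates separately, and preferably on a third, such as benzoate. Count it as a producer if any culture is positive.

Low phosphate can also suppress production. Keep full strength, about 70 mM, if it yields more in several isolates, and control assay interference by diluting supernatant and medium blank fivefold with water. Use low phosphate where dilution erases weak signals.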